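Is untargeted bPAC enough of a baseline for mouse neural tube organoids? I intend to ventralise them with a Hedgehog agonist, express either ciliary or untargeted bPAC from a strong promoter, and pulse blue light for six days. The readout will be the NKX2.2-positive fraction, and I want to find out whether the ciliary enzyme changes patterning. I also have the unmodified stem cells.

Prolonged activation of strongly expressed cytosolic bPAC reduces ventral progenitors in GPR161-null human forebrain organoids. Whether that extends to agonist-treated mouse tissue isn't established, so don't assume your baseline is inert. If it also dorsalises, it could mask a real ciliary effect. Grow the untargeted line beside the unmodified parent, give both the agonist and the full six days of light, and count NKX2.2-positive cells. A lower fraction in the untargeted line disqualifies it as a negative control. Until you have shown compartment specificity under those conditions, handle it as a treatment and compare each construct with its own dark cultures.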